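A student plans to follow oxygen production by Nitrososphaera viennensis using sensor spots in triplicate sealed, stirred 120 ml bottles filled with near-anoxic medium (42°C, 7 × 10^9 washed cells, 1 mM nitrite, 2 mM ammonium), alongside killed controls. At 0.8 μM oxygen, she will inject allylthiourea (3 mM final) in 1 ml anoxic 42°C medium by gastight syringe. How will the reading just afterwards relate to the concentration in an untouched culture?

The reading just afterwards will be essentially the same as in an untouched culture at that moment, about 0.8 μM oxygen.

The injection could in principle shift the reading by dilution or by carrying oxygen in. Adding 1 ml to 120 ml replaces about 0.8% of the liquid, which lowers oxygen by roughly 0.007 μM, to about 0.79 μM. Cells, nitrite and ammonium are diluted by the same negligible fraction. An air-saturated solution would matter, since 1 ml at roughly 200 μM oxygen would add about 1.7 μM. Her solution is anoxic, however, and is delivered by gastight syringe. Even a residue of 1% of air saturation would add less than 0.02 μM.

There is also little to disturb the cells or the sensor. The carrier is the same medium at the same 42°C, so the temperature-sensitive spots should show no thermal step, and the small injection adds little agitation to a bottle that is already stirred. Mixing will quickly disperse any local pocket of oxygen-free liquid.

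Allylthiourea does not appreciably scavenge dissolved oxygen on this timescale. Any effect it has on the cells will change the rate of oxygen production or consumption, and a change in rate takes time to build into a difference in concentration. She can therefore treat the reading just after mixing as continuous with the untouched culture, and look for the inhibitor's effect in the subsequent slope.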